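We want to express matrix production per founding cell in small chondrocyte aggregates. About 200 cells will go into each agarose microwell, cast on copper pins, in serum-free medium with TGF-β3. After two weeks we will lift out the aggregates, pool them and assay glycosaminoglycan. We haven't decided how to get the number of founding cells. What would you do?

Notice that you will harvest from one spot, while the handiest denominator describes the whole vessel. The two disagree whenever something is detained on its way to that spot, and roughness can detain it without any adhesion.

In your wells, chondrocytes caught on the sides would add nothing to the harvested aggregate unless they came down later, as a minority may, so recheck the walls before harvest. Dividing by 200 would make the true founders look less productive, by twofold if half were missing.

Losses from about a tenth up to that half are possible, on preliminary evidence, because pulling out even polished pins can damage agarose. Most trapped cells stay put for days. Take 200 as the upper limit and measure the denominator. Average about ten test dispenses from a stirred suspension, scan the full height of several wells per casting batch at your starting time, and deduct every cell outside the aggregate. Cross-check with nuclear counts in a few aggregates before much division occurs.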